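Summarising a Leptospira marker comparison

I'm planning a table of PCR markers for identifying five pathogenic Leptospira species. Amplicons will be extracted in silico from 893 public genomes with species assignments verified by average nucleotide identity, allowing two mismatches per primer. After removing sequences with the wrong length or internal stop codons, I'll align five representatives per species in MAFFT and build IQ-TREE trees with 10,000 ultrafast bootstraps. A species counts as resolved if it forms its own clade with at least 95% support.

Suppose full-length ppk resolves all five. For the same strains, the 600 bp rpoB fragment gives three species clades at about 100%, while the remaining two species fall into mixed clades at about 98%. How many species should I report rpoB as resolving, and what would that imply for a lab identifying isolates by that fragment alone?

Let's put the rule on the board: a species needs its own clade, and that clade needs at least 95% support. Three species meet both conditions. For the other two, the 98% belongs to groups containing both species, so it earns neither a pass.

Could we be looking at mislabelled genomes? That would take wrong assignments among these very strains, yet nucleotide identity verifies them and ppk separates them cleanly, so we can set that aside. Could the fragment simply be too short? A lack of informative sites usually gives weak support. Strongly supported mixing suggests shared or closely related alleles, through recombination or retained ancestral variation. We don't need to settle the cause to score the marker, because either way its tree fails to follow that species boundary.

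So we report rpoB as resolving three of five species among the strains tested, against five of five for ppk, and we name the unresolved pair. A lab using only this fragment could identify the three, but could confidently misassign an isolate of either remaining species to the other. It should report those isolates as belonging to the pair and sequence ppk to separate them.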